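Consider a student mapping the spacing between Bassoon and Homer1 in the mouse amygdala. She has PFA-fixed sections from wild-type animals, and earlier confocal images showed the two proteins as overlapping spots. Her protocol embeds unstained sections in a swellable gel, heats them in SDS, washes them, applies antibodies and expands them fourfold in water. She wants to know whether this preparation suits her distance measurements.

The fluorescence in these images comes from antibodies bound to gel-anchored proteins. Softening can bias intensities when tissue already carries a dye, such as a HaloTag ligand, that escapes with its protein. Twofold expansion without softening can then help, although results differ between labs and need a trial section. Here, staining follows denaturation, so no dye is present for SDS to release. The student should keep the heat treatment, which helps tissue expand evenly to fourfold. She should check staining and distortion as usual, then divide distances by the measured expansion factor.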